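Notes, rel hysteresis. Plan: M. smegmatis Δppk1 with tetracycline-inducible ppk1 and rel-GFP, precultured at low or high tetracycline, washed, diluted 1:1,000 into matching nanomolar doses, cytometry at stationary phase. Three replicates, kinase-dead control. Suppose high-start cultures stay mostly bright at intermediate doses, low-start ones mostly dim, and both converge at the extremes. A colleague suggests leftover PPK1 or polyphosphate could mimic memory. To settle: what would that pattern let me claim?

Carryover would mimic memory if enough PPK1 or polyphosphate survived until cytometry to keep high-start cells bright. Regrowth to a similar density after a 1:1,000 dilution takes about ten doublings, so even a perfectly stable molecule falls to roughly 0.1% of its starting amount per cell. If the preculture had, say, 100 times the PPK1 made at an intermediate dose, the leftover would add only about 10%, and turnover would reduce that further. Inherited polyphosphate and GFP are diluted in the same way, while washing and dilution remove the old tetracycline.

For so small a remnant to separate mostly bright from mostly dim cultures, the response would need an extremely sharp threshold, and the separation would be confined to a sliver of the dose range. Convergence at the low extreme also shows that high-start cells lose their brightness within the experiment when induction is withdrawn. Extra PPK1 in the first few generations may help hold cells on, but something must sustain that state once the excess is gone, and that is the memory being tested. The kinase-dead control, if it stays dim, ties the response to PPK1 activity.

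Passive carryover is therefore not a credible explanation. If the pattern holds across the three replicates, I can claim that rel expression is hysteretic: at the same intermediate ppk1 induction, cells retain their earlier state for about ten generations, as expected of a bistable switch.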